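Error bars omit any source of variation that every repeat holds constant.

In computational chemistry, magnetic shielding is used to label rings in excited hydrocarbons as aromatic or antiaromatic. A calculation with healthy diagnostics can give a borderline ring a label that another method rejects. The reason is unsettled.

In vaccine testing, stored rabbit antibodies can give much the same potency on reassay, while a fresh cohort given the identical vaccine differs, also for unknown reasons. The stored samples therefore make a deceptively steady benchmark.

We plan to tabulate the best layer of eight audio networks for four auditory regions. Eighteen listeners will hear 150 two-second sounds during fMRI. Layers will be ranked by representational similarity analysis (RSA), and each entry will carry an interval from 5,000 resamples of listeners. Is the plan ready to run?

Not quite, because one choice is common to all 5,000 resamples.

| Case | Held constant | Looks too certain |
|---|---|---|
| Rings | Calculation method | Aromaticity label |
| Vaccines | Rabbit cohort | Potency |
| Our table | RSA | Best layer |

RSA penalises features that cortex lacks, whereas regression can downweight them. Our intervals would omit that disagreement and make exact layers seem settled. A fresh cohort, which helps with vaccines, would leave it hidden.

A layer can replicate across listeners and still move substantially with the metric, so add cross-validated ridge regression, taking the median best layer over each region's voxels. Correlate its depths with RSA's, and judge that against each metric's split-half reliability. Low reliability indicates noise; high reliability with poor agreement indicates metric dependence. Give each metric its own column, and base conclusions on what they share, possibly only the ordering of regions.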